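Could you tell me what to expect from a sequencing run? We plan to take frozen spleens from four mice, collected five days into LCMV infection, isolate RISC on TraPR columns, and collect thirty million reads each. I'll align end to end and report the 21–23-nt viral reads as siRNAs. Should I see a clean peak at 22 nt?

Your plan lets size decide identity in a pool of related RNAs. Anything else of that size will be added silently to the species you want. People blotting for glutamate chains on tubulin meet this when another modified protein runs between the two tubulin bands: measure the whole region, and a defective enzyme looks active.

In your spleens, the close neighbour is a 20-nt RNA made of one non-templated 5′ G and 19 bases from a viral segment terminus. It probably comes from mRNA ends, and it forms even without Dicer. Expect it to dominate, quite possibly with no 22-nt peak at all. Its 21-nt relatives will inflate your siRNA count, and TraPR won't remove them.

End-to-end alignment can conceal all this by dropping the reads or treating the G as a mismatch. Switch to local alignment, require at least 16 matched bases, and accept up to three clipped ones, counting those towards length. At both ends of both segments, put reads that start at the terminus with an extra G into their own tally. Don't mask the ends, which are also rich in likely siRNAs. Report the remaining 21–23-nt reads per million host miRNA reads, calling them only candidates unless both strands peak near 22 nt.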